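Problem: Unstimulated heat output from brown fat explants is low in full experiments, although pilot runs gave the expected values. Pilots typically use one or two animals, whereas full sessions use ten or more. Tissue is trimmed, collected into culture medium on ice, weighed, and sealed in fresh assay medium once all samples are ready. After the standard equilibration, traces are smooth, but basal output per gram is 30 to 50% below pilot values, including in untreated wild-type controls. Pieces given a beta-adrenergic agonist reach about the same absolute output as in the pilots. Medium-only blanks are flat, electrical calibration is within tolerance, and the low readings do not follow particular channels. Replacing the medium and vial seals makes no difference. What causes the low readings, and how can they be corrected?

The likeliest cause is the longer wait on ice. With ten or more animals, tissue sits cold for far longer than in the pilots, and hours of chilling can halve basal heat in mouse brown fat while sparing stimulated output. The normal agonist response argues against substantial cell death or a weighing error, but does not show that the baseline survived.

Collect and hold the pieces at 37 °C in high-glucose DMEM with stabilised glutamine, HEPES and 1% BSA, where they keep their basal output for up to six hours. Don't count on brief rewarming or a cold mitochondrial preservation buffer such as BIOPS, as basal heat probably needs signalling and substrate supply as well as intact mitochondria.

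To check, plot existing basal values against dissection order. The earliest animals should read lowest, although the trend may be weak if every sample waited a long time. Then divide tissue from two animals and load it immediately, after a full session's wait on ice, or after the same wait in warm medium. Compare basal heat per gram at the same interval after sealing.

- If only the iced pieces read low, cold is responsible. Switch to warm holding and keep loading all channels together.
- If warm pieces also lose a little, or the wait would exceed six hours, work in batches of two or three animals, with a fixed warm holding time matching the pilots, ideally under 20 to 30 minutes. A second person trimming and weighing makes this much easier.
- If all delayed pieces read equally low, time since excision matters more than temperature. The pilots may then have included fading stimulation from endogenous noradrenaline. Propranolol at about 1 µM should lower fresh pieces towards the session values if so, and a standard preincubation will give a lower but more valid baseline.

Should the delay have no effect, compare how the animals wait before culling, since room temperature, handling and time without food all alter brown fat activity.

Whichever fix you adopt, balance groups across dissection order and record excision and sealing times. Treat fold stimulation from the affected sessions cautiously, because the low basal values inflate it relative to the pilots, and report absolute outputs alongside it.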